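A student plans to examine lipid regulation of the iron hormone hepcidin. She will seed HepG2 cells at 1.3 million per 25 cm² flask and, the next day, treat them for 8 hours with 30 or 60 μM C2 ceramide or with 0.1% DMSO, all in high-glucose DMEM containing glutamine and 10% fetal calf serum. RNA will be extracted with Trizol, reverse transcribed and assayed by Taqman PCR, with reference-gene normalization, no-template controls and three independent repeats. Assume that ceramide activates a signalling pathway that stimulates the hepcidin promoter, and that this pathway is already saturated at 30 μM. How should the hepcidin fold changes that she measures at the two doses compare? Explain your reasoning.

Let's put the amounts on the board. Assuming about 5 mL of medium, we have 150 or 300 nmol of ceramide over roughly two million cells. Ten percent serum supplies roughly 30 to 40 μM albumin, which binds some of the lipid and buffers its free concentration. Doubling the dose will increase exposure, but a pathway already saturated at 30 μM cannot drive the promoter harder.

Could the lower dose run out, so that the higher one simply signals for longer? The cells would have to clear a large part of roughly 75 nmol per million cells within eight hours. C2 ceramide is metabolized fairly slowly, and the medium provides a reservoir, so substantial exhaustion is unlikely. Nutrients are also ample, with about 125 μmol of glucose against consumption of very roughly 5 to 10 μmol. Both cultures should therefore make hepcidin mRNA at similar rates for similar times, whether or not the transcript reaches steady state.

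Then we have toxicity, since C2 ceramide can cause apoptosis. To alter the comparison, 60 μM would need to impair transcription in a substantial share of the harvested cells, or shift the reference gene. Modest cell loss alone cancels on normalization. Severe injury is more likely in serum-free medium, sparse cultures or exposures of a day or longer. Here we have a well-populated flask, serum and only eight hours, so we expect limited injury. A look at cell attachment, viability and reference Ct values would reveal an exception.

We should expect hepcidin to rise above the DMSO control by about the same fold at both doses, giving a 60 μM to 30 μM ratio near one. The assumptions do not tell us the height of that plateau. To see dose dependence, she would need concentrations below 30 μM.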